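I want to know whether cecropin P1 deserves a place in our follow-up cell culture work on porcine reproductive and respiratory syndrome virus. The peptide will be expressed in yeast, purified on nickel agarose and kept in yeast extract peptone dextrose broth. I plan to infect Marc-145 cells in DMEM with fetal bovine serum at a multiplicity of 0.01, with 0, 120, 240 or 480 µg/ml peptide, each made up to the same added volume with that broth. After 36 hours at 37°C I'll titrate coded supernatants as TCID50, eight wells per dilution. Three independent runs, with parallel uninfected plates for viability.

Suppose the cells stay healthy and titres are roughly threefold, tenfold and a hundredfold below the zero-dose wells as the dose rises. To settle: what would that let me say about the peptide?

The drops are about 0.5, 1 and 2 logs. With eight wells per dilution, a single TCID50 estimate is good to roughly 0.2–0.3 log, so the lowest dose is near the noise on its own, but the upper two and the trend across three coded runs are convincing. Healthy cells in the parallel plates argue against the virus simply having fewer hosts.

Could the broth itself affect replication? It might shift titres a little, but every well, including the zero dose, receives the same added volume. To create this trend, the amount of broth would have to rise with the dose, and it does not. Any broth effect is already in the baseline.

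The result would show that the cecropin P1 preparation reduces PRRSV yield in Marc-145 cells in a dose-dependent way, by about 90% at 240 µg/ml and 99% at 480 µg/ml after 36 hours, without detectable toxicity. Which step it blocks is a question for the next experiments. It deserves its place in the follow-up work.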